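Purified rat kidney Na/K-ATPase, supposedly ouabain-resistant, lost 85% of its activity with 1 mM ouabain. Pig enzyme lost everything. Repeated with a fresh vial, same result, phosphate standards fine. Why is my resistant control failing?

Your control is probably behaving normally, because 1 mM ouabain is enough to inhibit most of the rat enzyme. Rat kidney expresses the α1 isoform, which is roughly a thousand times less sensitive than pig α1, but still has an IC50 of around 50 to 200 µM in typical assays. For a simple binding curve, an IC50 of 175 µM gives 85% inhibition at 1 mM, just as you saw.

To show the difference, use 10 µM ouabain. The pig enzyme should be largely or completely inhibited, while the rat enzyme should keep about 85 to 95% of its activity. I'd first run both through a half-log series from 10 nM to 3 mM, then pick the dose with the widest gap in your buffer. Ouabain binds slowly to the sensitive enzyme, so preincubate for 20 to 30 minutes at 37 °C, ideally with Mg, Na and ATP before starting with K, and subtract the phosphate released during that step. Otherwise the pig enzyme can look more resistant than it is.

Keep potassium the same for both, since it opposes ouabain binding. A usual mix is about 130 mM NaCl, 20 mM KCl, 4 mM MgCl2 and 3 mM ATP at pH 7.4. If you use only a few millimolar K, both curves will sit at lower concentrations.

For the background, use wells without Na and K, or 5 to 10 mM ouabain. Treating 1 mM as complete inhibition would underestimate the rat activity, as some of the remaining 15% is probably still pump. Ouabain is near its solubility limit in water at about 10 mM, so dissolve it directly in warm assay buffer for those wells.

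Only if the rat IC50 comes out around 1 µM or lower would I question the preparation, starting with its species and tissue, since rat brain enzyme contains sensitive isoforms.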